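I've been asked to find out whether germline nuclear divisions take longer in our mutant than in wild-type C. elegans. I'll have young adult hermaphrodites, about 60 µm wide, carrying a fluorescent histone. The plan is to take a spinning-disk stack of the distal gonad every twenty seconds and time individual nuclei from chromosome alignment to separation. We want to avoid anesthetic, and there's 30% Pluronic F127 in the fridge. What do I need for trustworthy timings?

Above all, I must flatten the worms in the gel using 30 µm spacers. Timing depends on following the same nucleus, and adults crawl through set F127 at roughly 100 µm per five seconds, or 25 µm with 40 µm spacers. At 30 µm, mid-body and tail movement drops to 1–2 µm. The nose will wave, far from my field.

I'll keep 30 µm polystyrene beads in 30% w/v F127 at 4°C, put worms in 10 µL of buffer on a slide, and apply suspension around them and on the coverslip. Within two minutes I'll press evenly to one bead layer, then let it set at room temperature.

Internal structures still shift a few microns, and the hold differs from lab to lab. I'll first film compressed and uncompressed adults, comparing nuclear movement per stack with the chromosome separation I must detect.

Then I'll record both genotypes in sessions of about ten minutes, release them with buffer after lifting the coverslip, and time the nuclei I can follow throughout.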